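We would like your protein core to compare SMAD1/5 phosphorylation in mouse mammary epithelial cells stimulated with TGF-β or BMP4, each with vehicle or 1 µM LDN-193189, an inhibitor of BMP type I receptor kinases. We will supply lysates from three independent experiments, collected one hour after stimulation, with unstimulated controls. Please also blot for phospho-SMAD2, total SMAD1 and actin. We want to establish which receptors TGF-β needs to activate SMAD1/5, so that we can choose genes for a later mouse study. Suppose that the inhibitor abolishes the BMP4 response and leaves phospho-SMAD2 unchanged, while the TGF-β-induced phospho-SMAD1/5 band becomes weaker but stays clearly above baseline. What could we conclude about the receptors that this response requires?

A weaker band tempts me to split the response into a part that needs BMP receptors and a part that TGFBR1 carries alone. But LDN-193189 blocks kinase activity while leaving the receptor protein in place. A receptor could therefore remain essential as part of a complex even when its kinase is silent.

Does the BMP4 control at least show that inhibition is complete? BMP4 signals mainly through BMPR1A and BMPR1B, whereas TGF-β can activate ACVR1 through TGFBR1. The drug inhibits ACVR1 potently, so I expect a strong block at 1 µM. Still, it competes with ATP, and the control tests a different receptor complex. A little surviving activity could build a visible band over an hour, even in a response wholly dependent on ACVR1.

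The weakening could instead reflect inhibition of TGFBR1, which becomes possible around this dose. Unchanged phospho-SMAD2 argues against a large effect, although a saturated response could hide a modest one. Steady total SMAD1 and actin would rule out protein loss or uneven loading well enough, so those concern me little.

Then there is the identity of the remaining band. SMAD3 has a phosphorylated tail very similar to that of SMAD1/5, and some phospho-SMAD1/5 antibodies recognize it. That signal would appear with TGF-β, be absent with BMP4 and resist the inhibitor, exactly as described. SMAD3 runs somewhat lower, so a well-resolved gel should distinguish them.

I would conclude, with fair confidence, that an inhibitor-sensitive kinase, probably a BMP type I receptor, contributes to the response. The residual band would not establish a route independent of those receptors, nor would the experiment identify any required gene. Run the blots, checking that the residual band aligns with the BMP4-induced band. Before choosing mouse genes, knock out Tgfbr1, Acvr1 and Bmpr1a individually in these cells, and the latter two together, because dropping the BMP receptors on this evidence risks excluding ones that the entire response needs.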